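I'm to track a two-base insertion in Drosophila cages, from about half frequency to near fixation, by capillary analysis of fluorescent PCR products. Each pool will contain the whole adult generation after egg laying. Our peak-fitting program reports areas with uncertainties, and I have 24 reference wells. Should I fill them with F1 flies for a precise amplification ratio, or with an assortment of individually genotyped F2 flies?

Sampling too few flies is the familiar danger, but we're taking every adult. The harder matter is that one of my two peaks will dwindle toward nothing. Whatever a measurement returns in the absence of its target eventually dominates a vanishing signal, and a standard with equal amounts of both targets can't reveal it.

F1 flies are just such a standard. If the fitter finds area where the losing allele would be, my curve will level off before fixation, and I might invoke balancing selection to explain it. In iPLEX genotyping, absent alleles do pick up area, probably from baseline noise, and homozygotes can lie far from their ideal values. I can only suspect the same of our traces, but homozygous flies would tell me.

So I'll take the F2s, eight of each genotype. I'll also try the adjustment that helps with iPLEX, subtracting each peak's uncertainty from its area before working out the proportion, with negatives set to zero. If it transfers, the two homozygote groups should narrow and the heterozygotes should barely shift. I'll keep it only in that case, and will inspect late generations for real minor peaks that it wipes out. With references and pools processed alike, I'll pin the three genotype means to frequencies of 0, 0.5 and 1, and read each generation off the line between the two means that bracket it.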